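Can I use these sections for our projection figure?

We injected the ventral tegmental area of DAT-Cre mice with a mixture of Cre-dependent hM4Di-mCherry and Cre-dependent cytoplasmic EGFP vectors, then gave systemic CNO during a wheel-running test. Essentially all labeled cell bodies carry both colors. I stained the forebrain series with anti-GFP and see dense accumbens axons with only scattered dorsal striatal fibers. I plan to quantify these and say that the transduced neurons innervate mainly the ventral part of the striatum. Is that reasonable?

Yes, go ahead. Projection figures in these experiments can mislead when the axons are visualized through a tag fused to the receptor. Some axons carry too little fusion protein to detect, although a systemic ligand can still reduce their output by acting at the cell body. You stained for cytoplasmic EGFP, which fills axons independently of receptor trafficking, and it is in the same neurons as the receptor. Your sections can be read as ordinary anterograde tracing.

I would quantify them this way.

1. Document the injection site in each mouse. Show the extent of the labeled cell bodies, note any in the substantia nigra, and report the overlap between colors that you have already observed.

2. Choose the same striatal levels in every animal. Outline the accumbens and dorsal striatum from anatomical landmarks, without looking at the GFP channel, so that the signal does not influence your boundaries.

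3. Image all regions with the same settings. Make sure that thin fibers are visible and that the dense accumbens field is not saturated.

4. Subtract background, apply one thresholding rule, and divide GFP-positive area by total area for each region. Report the total positive area too, because sparse fibers can add up across a structure as large as the dorsal striatum.

5. Combine sections within each mouse and plot the paired ventral and dorsal values. The mouse is your unit of analysis.

6. Name the label in the legend. If the measurements agree with your impression, write: "Within the striatum, axons of transduced neurons, visualized with co-expressed cytoplasmic EGFP, were concentrated in the accumbens."

That is an anatomical statement supported by a suitable anatomical label, and you do not need another cohort to make it.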